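Dear student,

A psychologist would naturally assume that averaging more trials gives a better measure of learning. Yet when a rehearsed sequence of button presses is replaced, people begin adjusting within a few repetitions. The block average probably understates their first stumble. An effect concentrated in one stretch gets watered down by the others.

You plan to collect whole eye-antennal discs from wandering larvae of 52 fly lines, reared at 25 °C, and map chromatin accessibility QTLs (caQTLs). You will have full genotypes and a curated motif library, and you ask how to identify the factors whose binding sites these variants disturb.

Your material is also made of unlike parts, and a summary over them will mute whatever is local. One cell type's peaks are your early trials, and the remaining peaks your later ones. Test them together and you could conclude that only tissue-wide factors matter.

Trials come sorted by time, but you will need a map. Use a single-cell ATAC atlas of the same tissue and stage, even from other flies, to define each cell type's open regions. Test motif disruption separately in each set, taking both caQTLs and non-associated controls from within it. Otherwise you will mistake its usual motif content for genetics. Use Fisher's exact test, correct over all motif and set combinations, and keep a pooled test for the broad factors.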